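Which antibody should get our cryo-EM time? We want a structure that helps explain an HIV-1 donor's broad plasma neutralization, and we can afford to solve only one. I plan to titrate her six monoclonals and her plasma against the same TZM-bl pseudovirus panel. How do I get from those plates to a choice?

Best answer: Look at curve heights before choosing. An antibody can hit largely the same viruses as the plasma yet level off below 50% inhibition on most, so counting IC50s would bury it. If you see such plateaus, rescore the whole panel at absolute IC20, the concentration giving 20% inhibition. Distrust calls wherever an irrelevant antibody also reaches 20%, and confirm that weak neutralizers stay narrow. Overlap with plasma-positive viruses (ID50 beyond 1:100), plus a strongly negative Spearman correlation between IC20 and ID50, marks an antibody that probably shares the plasma's main specificity. Give that one the microscope time.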